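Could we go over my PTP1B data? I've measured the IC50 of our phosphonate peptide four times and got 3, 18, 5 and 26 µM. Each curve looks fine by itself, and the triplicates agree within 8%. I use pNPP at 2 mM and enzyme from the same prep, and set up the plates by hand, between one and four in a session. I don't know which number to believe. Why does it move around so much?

My best bet is timing. With one to four plates set up by hand, the enzyme waits different lengths of time, which shifts whole curves while leaving triplicates tight. I wouldn't trust any single value yet, so quote the geometric mean, about 9 µM, with the range.

These are the causes I'd consider, in order:

1. Contact time with the peptide varies. Slow binding lowers the IC50 with waiting, while degradation raises it. Time the preincubation identically for each plate.
2. The enzyme deteriorates while waiting, since its catalytic cysteine oxidises readily. Dilute it just before each plate into buffer with fresh 2 mM DTT, 1 mM EDTA and 0.01% Triton X-100.
3. The peptide dilutions differ between days. Use single-use aliquots of one quantified stock in low-binding tubes.
4. The pH or salt varies, and phosphonate binding is sensitive to both. Use one buffer batch.

First compare your four values with plate count, plate order and raw uninhibited rates. Then run one dilution series with 5, 30 and 90 minutes of preincubation, each with its own controls, reading kinetically at 405 nm. A moving IC50 with steady controls points to the first cause, and falling controls to the second. If nothing moves, compare old and fresh stocks and buffers side by side.

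Once it's fixed, report three new runs from separate days.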